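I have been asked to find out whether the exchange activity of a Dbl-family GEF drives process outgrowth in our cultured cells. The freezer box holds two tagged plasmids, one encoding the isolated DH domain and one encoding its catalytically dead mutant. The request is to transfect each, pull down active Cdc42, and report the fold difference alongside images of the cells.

Before choosing a baseline, I should ask what else this fragment binds. Active non-muscle myosin II holds Dbl-family GEFs by their DH domains and suppresses them. A dead domain could occupy that myosin, free the cell's own GEFs, and raise Cdc42-GTP. If both plasmids do this, dividing one by the other would erase the effect.

So I need a third plasmid carrying only the tag. I will divide pulled-down Cdc42 by total Cdc42, then divide by the same ratio from tag-only cells. I will do likewise for Rac1, keeping expression, growth factor exposure and harvest times matched. Similar rises with both fragments would point to a noncatalytic mechanism.

I would then immunoprecipitate the endogenous GEF with an antibody against a region outside DH and look for less myosin IIB per unit of GEF. Because active Cdc42 can itself break that complex, I would also check that displacement survives dominant negative PAK1.

The evidence is limited and differs between labs, so my own blots must establish whether this happens here.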